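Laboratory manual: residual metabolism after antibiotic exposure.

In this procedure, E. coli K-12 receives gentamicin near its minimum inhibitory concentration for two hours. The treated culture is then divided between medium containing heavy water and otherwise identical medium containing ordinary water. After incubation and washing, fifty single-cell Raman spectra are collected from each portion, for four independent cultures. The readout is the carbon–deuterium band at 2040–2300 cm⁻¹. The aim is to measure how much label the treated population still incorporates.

Cell responses cancel in an average only when they have opposite signs. That can happen in the nucleic-acid and protein bands when gentamicin-treated cells are compared with untreated ones. A susceptibility call from those bands is then a reason to subtract matched controls, classify each cell with a nonlinear model and count votes.

This assay reads deuterium incorporation against an unlabelled blank. A cell can gain that band or fail to gain it, but it has essentially none to lose. There is no opposing response, and the usual mean answers the question.

1. Remove cosmic-ray spikes and apply one baseline procedure to all spectra, because a sloping background can imitate a weak, broad band.
2. Integrate the C–D region at 2040–2300 cm⁻¹ and the C–H region at 2800–3100 cm⁻¹. Calculate f = CD/(CD + CH) for each cell, since the ratio compensates for overall signal strength.
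3. Retain cells with no visible label, and retain slightly negative values caused by noise. Dropping either would inflate the result.
4. Average f within each portion. Inactive cells properly lower this value, as they belong to the population being measured.
5. For each culture, calculate Δ = mean f in heavy water − mean f in ordinary water. This removes the residual background of that preparation.
6. Report the mean of the four Δ values with a 95% confidence interval of ±3.18 × s/√4, where s is their standard deviation. Use cultures as replicates because cells from one flask share their history.
7. Conclude that incorporation is detectable if the interval lies above zero. Otherwise report its upper limit, since weak activity may have gone undetected.

Describe the result as average labelling under these incubation conditions. It does not establish that the cells can still divide, which requires a growth test.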